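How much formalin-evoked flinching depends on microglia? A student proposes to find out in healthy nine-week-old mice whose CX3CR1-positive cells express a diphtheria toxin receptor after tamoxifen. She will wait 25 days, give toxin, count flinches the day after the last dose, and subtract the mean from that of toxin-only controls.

Her subtraction captures the effect of everything missing at testing. Waiting protects only replaced cells, and toxin can still eliminate dorsal root ganglion macrophages. Isolating microglia thus requires normal peripheral counts during continued microglial depletion. Ganglia can refill by day 3, ahead of the cord, making that a starting point based on counts rather than proven behavioural differences.

Flinch patterns cannot verify this condition. She should stain dorsal horn and lumbar ganglia (Iba1) and paw skin (F4/80) in day 2 and day 3 pilots and in tested animals, and choose a day when only microglia fall below control levels.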